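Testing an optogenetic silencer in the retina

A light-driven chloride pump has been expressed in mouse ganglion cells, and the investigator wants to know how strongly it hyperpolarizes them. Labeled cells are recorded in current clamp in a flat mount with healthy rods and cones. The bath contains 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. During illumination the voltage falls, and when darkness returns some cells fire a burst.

Crediting the whole response to the pump could overstate its strength, because the retina can produce the same waveform in these drugs. OFF bipolar cells receive cone input through kainate receptors containing GluK1, which 40 μM DNQX probably blocks incompletely. Some excitation then reaches the ganglion cell in darkness. Light withdraws it, causing a sustained hyperpolarization, and its return can trigger a burst.

The essential step is to add the GluK1 antagonist ACET at 1 μM before measuring the pump. Establish the block first in cells lacking the construct.

1. Record in control medium, then L-AP4, then with D-AP5 and DNQX added, and finally with ACET added. Include apparent ON cells, since L-AP4 can expose hidden OFF input.
2. At each stage, present 15-second steps from about 11 to 13.5 log photons/cm²/s. Also test the intensity used to drive the pump.
3. Subtract baseline voltage from voltage in the final five seconds, following the lower envelope to limit distortion by spikes. Examine offset separately. Transients can vanish while a sustained response remains.
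4. Keep other preparations in the three drugs for an equal time, so that slow wash-in is not mistaken for an effect of ACET.

A hyperpolarization that changes little with intensity and largely disappears in ACET indicates OFF leakage. Melanopsin signals survive ACET, but they are slow depolarizations that begin near 12 log photons/cm²/s, grow with intensity and outlast the light. Once the block is verified, measure the pump in all four drugs.

Evidence for leakage comes from one ganglion cell type, and findings differ between laboratories. Population spike recordings may show no sign of it, so determine its size in your own cells by comparing membrane voltage before and after ACET.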